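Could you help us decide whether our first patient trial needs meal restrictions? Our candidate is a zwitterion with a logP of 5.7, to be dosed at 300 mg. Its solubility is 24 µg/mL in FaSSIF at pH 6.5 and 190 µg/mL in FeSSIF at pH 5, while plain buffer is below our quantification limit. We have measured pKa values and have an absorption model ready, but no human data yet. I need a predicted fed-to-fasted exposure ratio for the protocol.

Your ratio depends heavily on fasted solubility, so check that input first. FaSSIF and FeSSIF contain no fatty acid, and oleic acid can cut a lipophilic zwitterion's fasted solubility by about half. Your present values could inflate fasted exposure and make meal restrictions look unnecessary.

1. Make fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with 15 mM and 3.75 mM. Make matching versions containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. Combine ethanolic stocks, evaporate, and redisperse in phosphate buffer, or acetate for pH 5.

2. Measure both fasted versions at pH 6.5 and both fed versions at pH 5, 6.5 and 7. Record final pH. Plan dilutions for fivefold changes either way, since the lipids may lower fed solubility at one pH and raise it at another.

3. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W) to the fasted and pH 5 fed values, once for the standard pair and once for the supplemented pair. S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their micellar partition coefficients, B is bile salt concentration, and W is 55.6 M. Do not pool the pairs, because the equation cannot distinguish their compositions.

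4. Inspect the fasted residual, and see where the other pH values depart from the fit. Since your buffer result is unquantifiable, repeat with several plausible S0 values.

5. Compare cell permeability in fasted and fed media at matched pH, below saturation. If more micelles raise it, consider driving absorption with total concentration.

6. Simulate both meal states with each set and report both ratios. Plan provisionally around the supplemented one.

Support for this preference is narrow, so let your measurements establish the direction and check fasted human exposure when it arrives. Fed agreement cannot validate the coefficients if fed absorption is permeability-limited.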